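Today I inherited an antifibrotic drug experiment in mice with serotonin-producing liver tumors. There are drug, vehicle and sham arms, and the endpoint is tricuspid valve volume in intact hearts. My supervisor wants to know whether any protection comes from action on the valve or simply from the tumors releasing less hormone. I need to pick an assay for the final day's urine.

The default is 5-HIAA, but in these mice it can sit near sham levels while valves thicken, leaving little signal for a drug to lower. I could wrongly conclude that secretion was unaffected. I will instead measure unconjugated serotonin in 24-hour urine, calculate ln[serotonin (nmol/L) ÷ creatinine (mmol/L)], compare the arms, and plot it against valve volume. That leaves the hearts untouched. Support is thin and varies between labs, so I will first run both analytes on vehicle and sham urine to see which separates them.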